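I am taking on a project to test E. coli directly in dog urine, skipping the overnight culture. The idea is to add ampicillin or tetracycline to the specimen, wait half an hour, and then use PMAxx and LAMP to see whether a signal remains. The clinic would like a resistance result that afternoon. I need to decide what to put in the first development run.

My first decision concerns the Gram-negative enhancer, and I cannot make it once for both drugs. With E. coli in broth, it makes resistant cells pass for susceptible after ampicillin. Yet without it, susceptible cells pass for resistant after tetracycline. Dye alone for ampicillin and dye plus enhancer for tetracycline work in broth and on cells washed from protease-treated spiked milk. Urine is a different material, so those pairings are predictions I need to check.

It would be tempting to optimize on live versus heat-killed cells, but live cells tolerate enhancer when no drug is present. I could get excellent separation and still choose wrongly.

Instead, I will spike urine with known resistant and susceptible strains, incubate each with and without antibiotic, and split them between 25 µM PMAxx and 25 µM PMAxx plus 1× enhancer. A condition passes only when the exposed susceptible cells alone lose their signal. A drug with no passing condition stays on culture and broth microdilution. I will take passing conditions forward, with both exposed strains accompanying every batch.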